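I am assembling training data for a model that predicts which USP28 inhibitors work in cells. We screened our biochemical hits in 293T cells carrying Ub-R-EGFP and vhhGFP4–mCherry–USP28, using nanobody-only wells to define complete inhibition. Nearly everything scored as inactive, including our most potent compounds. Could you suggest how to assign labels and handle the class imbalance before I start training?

Rescreen with the R35Q variant of vhhGFP4 before assigning any labels. The original nanobody binds so tightly that an attached enzyme can preserve the reporter even when fully inhibited. Nanobody-only wells understate this floor, so your negatives may include excellent inhibitors, and class weighting cannot recover them.

R35Q loosens the grip enough to make fluorescence depend on catalysis while still recruiting the enzyme. Verify that active USP28 now clearly outshines a catalytically dead fusion at comparable mCherry and responds to a validated inhibitor. Then train on the new dose responses.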